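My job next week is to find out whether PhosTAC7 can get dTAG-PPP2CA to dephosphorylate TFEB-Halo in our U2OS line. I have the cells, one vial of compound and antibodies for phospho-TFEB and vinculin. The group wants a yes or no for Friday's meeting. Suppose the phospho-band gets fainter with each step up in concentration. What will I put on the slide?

A phospho-band fades when protein disappears, even if the phosphorylated fraction holds steady. In these cells, PhosTAC7 and HDPIC both deplete TFEB-Halo dose-dependently without the dephosphorylation shift, so I couldn't say yes. Vinculin won't correct that.

Whatever the target, I need phospho-signal divided by total target, and a decrease that requires both compound and active enzyme. That means adding a total-TFEB antibody and the inactive H118Q phosphatase.

For TFEB, I also need different tags. My slide will propose TFEB-dTAG with bromoTAG-PPP2CA, treated with 100 nM BDPIC for two hours.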